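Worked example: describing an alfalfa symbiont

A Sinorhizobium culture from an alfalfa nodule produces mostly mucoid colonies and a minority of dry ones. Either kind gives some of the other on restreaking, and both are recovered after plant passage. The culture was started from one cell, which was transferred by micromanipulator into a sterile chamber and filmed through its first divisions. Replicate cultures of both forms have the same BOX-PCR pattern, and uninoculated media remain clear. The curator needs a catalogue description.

This culture can be described as one strain with two colony forms.

Recurring colony types call for more caution when purity rests only on streaking and nodule passage. Two different bacteria can remain associated through both, so that even an isolated colony has more than one founder. Such cultures need vigorous dispersal in detergent, followed by a check that the descendants breed true, before their variation can be interpreted.

Here, however, the founder was a single cell that was seen to divide. There was no attached partner to carry forward, and the matching fingerprints and clear media give no sign of later contamination. The variation has arisen within one lineage, and a separation treatment is unnecessary.

The curator should proceed in the ordinary way. Photograph both forms, and record their size, texture and approximate proportions on a stated medium at a stated temperature and age. Note that each gives rise to the other, and freeze early-passage stocks under one accession number. Existing measurements remain valid for the strain, although these observations do not reveal what causes the switching.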